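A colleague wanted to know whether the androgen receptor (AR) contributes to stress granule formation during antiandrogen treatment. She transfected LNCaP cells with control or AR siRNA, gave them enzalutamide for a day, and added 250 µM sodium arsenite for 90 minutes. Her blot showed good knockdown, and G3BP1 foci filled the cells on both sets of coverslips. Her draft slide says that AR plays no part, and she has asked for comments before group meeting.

Repeat the experiment with arsenite cut to about 20 µM. That dose should induce no granules alone, but enzalutamide lowers the assembly threshold enough for the pair to do so. AR's contribution shows under this mild combined stress and is lost above about 100 µM, probably because strong stress overrides a supporting factor. Knockdown cells also catch up by about 75 minutes. Either her dose or her fixation time could therefore have hidden an effect, and the slide should wait.

To calibrate, give control-siRNA cells 10 µM enzalutamide or vehicle for 24 hours, then 0, 10, 20, 50 or 100 µM arsenite for 60 minutes. Keep the lowest dose that yields clear granules with enzalutamide and only background with vehicle. Aiming for a half-maximal response in vehicle would overshoot.

Next, pretreat control and knockdown cells the same way, add that dose, and fix parallel coverslips at 30, 60 and 75 minutes. Shift the times if controls assemble faster or slower. Compare the fraction of granule-positive cells between siRNAs under the combined treatment. An early deficit that later closes should be reported as delayed assembly, without calling AR essential.

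Check that each treatment alone stays at background, and reduce arsenite if it induces granules by itself. Her existing coverslips serve only to show that both groups can make granules. Blot for G3BP1, YTHDF3, YB-1 and CAPRIN1 to make sure knockdown has not changed them.

Because siRNA removes both message and protein, add an AR degrader arm and verify that the mRNA persists. Normal assembly after near-complete protein loss would point to the transcript.

Finally, the suggested window rests on one prostate line and one siRNA. She should treat it as a starting point and confirm any delay with an independent siRNA.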